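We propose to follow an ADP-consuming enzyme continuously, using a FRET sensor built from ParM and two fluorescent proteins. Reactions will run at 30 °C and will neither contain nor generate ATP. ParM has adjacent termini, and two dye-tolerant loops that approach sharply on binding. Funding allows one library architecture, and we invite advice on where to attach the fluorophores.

**Review:** Competition from ATP would be the standard objection, but these reactions have none.

My concern is that the available information describes a molecule without its eventual cargo. A substantial addition can change what its carrier does. In yeast, even a short tag can let a protein rescue a defect that the untagged version cannot, for unknown reasons.

Here the likely change is a loss. The loops look inviting, but two protein-sized insertions probably impede folding or closure, and could consume the only library for few hits. Success with dyes doesn't establish that they will fit.

I recommend terminal fusions. Although ParM's ends scarcely separate, they can yield more sensors, probably through changes in fluorophore orientation. Keep ParM intact and cross five donors with five acceptors, including circular permutants. Select pairs whose emission peaks respond to ADP in opposite directions. Because terminal fusion can itself alter binding, calibrate the purified winner against ADP in the reaction buffer, with and without the enzyme's products.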